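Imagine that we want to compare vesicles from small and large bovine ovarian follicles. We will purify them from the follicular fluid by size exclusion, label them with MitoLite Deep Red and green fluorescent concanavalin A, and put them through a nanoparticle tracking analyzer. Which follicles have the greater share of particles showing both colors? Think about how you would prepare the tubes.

Your timing decides whether you can answer. Add both dyes together and these vesicles show almost no MitoLite signal, if any, despite the different targets. You would miss the very particles you came to count.

Instead, incubate with MitoLite by itself, then add concanavalin A without washing, for two hours altogether. Halfway is a reasonable, though unoptimized, moment for that addition. Expect each color to keep about two thirds or more of its positives. So stain red first and green afterward, and compare each channel with a tube given only that dye.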